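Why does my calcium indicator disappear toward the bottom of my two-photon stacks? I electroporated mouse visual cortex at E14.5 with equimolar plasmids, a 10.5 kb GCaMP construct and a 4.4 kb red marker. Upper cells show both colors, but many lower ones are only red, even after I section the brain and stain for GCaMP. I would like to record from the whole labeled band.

Those cells probably never received GCaMP. Smaller plasmids appear to penetrate farther from the ventricle, reaching earlier-born cells that settle deeper. Larger ones favor ventricular surface progenitors, whose later-born neurons finish on top, opposite to what dilution predicts. Equal molarity cannot correct this.

Move GCaMP into a compact vector, match the marker's length to it, and check for similar supercoiling on an uncut gel. The mechanism is inferred, so pilot the new pair and confirm in sections that both labels have matching depth distributions within each brain.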